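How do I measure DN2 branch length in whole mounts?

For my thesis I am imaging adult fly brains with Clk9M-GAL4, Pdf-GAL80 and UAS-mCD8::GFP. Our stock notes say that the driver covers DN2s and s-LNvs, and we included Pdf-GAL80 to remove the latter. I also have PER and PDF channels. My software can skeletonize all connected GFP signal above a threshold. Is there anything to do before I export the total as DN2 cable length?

Yes, establish whose cable it is. Expressing Pdf does not guarantee that a cell is silenced by Pdf-GAL80. A GAL80 transgene can fail across a whole group, and your software would then add that group's branches to the DN2 total. Your cross may be fine, but the genotype cannot tell you that.

1. List every cell type seen with the parent driver, and retain each until your counterstains show that it lacks GFP. This matters most. Include DN1as, which sometimes appear with your combination.

2. Identify the green somata brain by brain, using location and PER. You will usually get only one DN2 of the pair. Do not make CRY absence your test, since a DN2 can contain a little.

3. Mark the other cells' arbors before touching the target. Any labeled s-LNvs will have PDF-positive fibers climbing from the accessory medulla to end near the DN2 cell bodies, where automatic tracing could join them. DN1as are an anterior dorsal pair with branches around the calyx and in the posterior lateral horn. Their fiber descending beside the s-LNv tract is not always visible, so go by the somata.

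4. Treat the remainder as tentative DN2 arbor. Look for a dorsal midline crossing and a branch curving forward around the superior lateral protocerebrum. Report tangles you cannot separate as unassigned length. Exclusion needs known, distinguishable anatomy, so it fails on the anterior loop if DN1ps or large DN3s using that route are labeled too.

5. Verify the arbor with an independent, narrower line, checking that line for extra cells as well. A specific split-GAL4 may be faint enough to need 20xUAS-6xGFP. Pay particular attention to the tips, because DN2 fibers stop short of the anterior optic tubercle but can seem to enter it in mixed patterns.

In brains where a DN2 is demonstrably the only cell type labeled, you can skip the exclusion and measure directly.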